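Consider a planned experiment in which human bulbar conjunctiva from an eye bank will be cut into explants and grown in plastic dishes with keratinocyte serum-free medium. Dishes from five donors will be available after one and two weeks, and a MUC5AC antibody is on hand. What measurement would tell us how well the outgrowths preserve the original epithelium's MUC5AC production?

Begin with how each signal arises. A cell scores positive whenever it binds enough antibody to cross a threshold, regardless of the size of the molecules bound. Positivity therefore need not track the amount of full-size mucin. In these outgrowths the two come apart: stained cells and mucin release persist at day 14, with the transcript undetectable and full-size MUC5AC barely present in lysates.

We thus need a signal resolved by size. Run reduced lysates on a 3–8% Tris-acetate gel, blot for MUC5AC, and let S be the background-subtracted intensity of the smear around 500 kDa. Exclude smaller bands, which do not dependably fall with the mRNA.

Because S also depends on loading, apply 12 µg of protein per lane and define A = S / 12 µg.

Finally, A has arbitrary units and varies among donors. Dividing by the value for the same donor's fresh dispase-isolated cells, on the same membrane, gives a comparable quantity:

Percentage remaining = 100 × A(outgrowth) / A(fresh).

Calculate this for days 7 and 14, and reject the claim of preserved production when it approaches zero.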